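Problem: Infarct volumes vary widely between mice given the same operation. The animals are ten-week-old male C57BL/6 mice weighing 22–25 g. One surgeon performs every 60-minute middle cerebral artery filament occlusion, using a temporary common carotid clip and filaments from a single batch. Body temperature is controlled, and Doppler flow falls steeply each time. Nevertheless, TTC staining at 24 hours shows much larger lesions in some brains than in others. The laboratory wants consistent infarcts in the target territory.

Leave the common carotid unclipped, tie the pterygopalatine artery temporarily, and use a filament coated for only 1.5 mm. Make all three changes at once.

The likely cause is the clip. Approximately half of C57BL/6 mice have no basilar link to the posterior cerebral artery (PCA). Interrupting their carotid flow can extend infarction into the hippocampus and thalamus, making the lesion about twice as big. Removing the clip is insufficient by itself, because a long coating can cover the PCA's opening, and an open pterygopalatine artery admits collateral blood that makes ischemia unreliable.

Use this sequence in the anesthetized animal.

1. Snare the hyoid tip with a suture at the stylohyoid attachment and apply light rostral traction.
2. Tie off and sever the occipital artery. Draw the digastric's posterior belly laterally so that you can reach the pterygopalatine artery clear of the nerves.
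3. Doubly ligate the distal external carotid and transect it between the knots.
4. Apply a releasable pterygopalatine ligature.
5. Stop backbleeding with tension on the stump sutures, then pass in the short-coated filament. Use a 0.23 mm diameter at 20–26 g.
6. Advance to a sharp Doppler fall and fasten the filament at the stump. Do not tie or clip the common or internal carotid.
7. Wait 60 minutes, retrieve the filament, ligate the stump, and remove the pterygopalatine ligature.

If flow does not decrease by more than 80%, inspect the filament's position and the pterygopalatine ligature. If posterior slices still show infarction, measure the coating and confirm that the carotid is patent. Always view those slices, as middle cerebral Doppler readings can miss PCA ischemia.

Edema-corrected infarct percentage equals 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, and should be near one quarter of the hemisphere.

This fix has a narrow evidence base, with mixed outcomes elsewhere. Confirm it in a local pilot, size your groups from that pilot, and revalidate for other strains, weights, durations, or females.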